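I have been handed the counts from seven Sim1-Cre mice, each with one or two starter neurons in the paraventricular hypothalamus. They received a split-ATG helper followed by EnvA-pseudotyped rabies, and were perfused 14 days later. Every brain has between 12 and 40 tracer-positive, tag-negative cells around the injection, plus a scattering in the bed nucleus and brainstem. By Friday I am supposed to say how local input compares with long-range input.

My first instinct is to divide one column by the other, but do I know that the nearby cells are inputs? Even a split-ATG helper can leak enough TVA without Cre to admit properly pseudotyped tracer, while making too little tag to stain. Those cells apparently lack enough glycoprotein to label distant regions, so only my numerator is inflated. With so few starters, they could be most of it.

So I need several Cre-negative mice with the same batches, doses, coordinates and sampling. They must also survive 14 days, because labelling accumulates. I will check that their distant regions are empty and count their local cells, B.

With L for local cells excluding starters and D for distant cells, I will report (mean L − mean B)/mean D beside the raw and control counts, bootstrapping mice in both groups. Then I will try (L − Bmax)/D for every brain, using the highest control. Any brain at or below Bmax stays in, marked as locally indistinguishable from background.

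On Friday I can offer only an upper estimate.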